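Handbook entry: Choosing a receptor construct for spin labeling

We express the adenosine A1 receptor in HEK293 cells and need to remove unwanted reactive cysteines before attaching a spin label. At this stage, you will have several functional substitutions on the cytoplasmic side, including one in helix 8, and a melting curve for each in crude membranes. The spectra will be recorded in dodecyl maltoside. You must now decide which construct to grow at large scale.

Membrane stability rankings can reverse after purification: losing a palmitoylated cysteine can seem harmless in membranes yet destabilize the receptor in detergent. How often this happens is unknown.

1. Purify wild type and every functional mutant into the final detergent with matched additives, because membrane losers may purify well.
2. Heat them and rank by background-subtracted activity divided by its starting value, because this measures survival in detergent.
3. Map palmitate by tandem mass spectrometry without reduction or alkylation, because melting curves cannot locate it.
4. Keep that cysteine and remove another, to protect stability.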